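How much can you lose before a test notices? Delete a receptor gene from many neurons in a mouse's hippocampus, and the tissue can stain almost normally for its RNA while the animal performs its tasks well. Expressing cells probably hide their empty neighbours, and may be enough to support the behaviour.

Or take a protein's attachment to membrane rafts, judged by its resistance to detergent. In the cold, even a weak attachment holds. You see the weakness only on warming to around 20°C, where normal attachment still survives. The mechanisms differ, but each time an undemanding test awards full marks.

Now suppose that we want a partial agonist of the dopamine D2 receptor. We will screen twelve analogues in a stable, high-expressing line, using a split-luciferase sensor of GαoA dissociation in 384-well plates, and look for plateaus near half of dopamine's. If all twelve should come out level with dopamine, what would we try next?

Before ordering more chemistry, ask how hard this test is to pass. With abundant receptors driving a limited pool of sensor, slight activation may give all the signal there is. That would be our cold extraction, and we could discard the very compounds we wanted.

With GαoA BRET, even very weak D2 agonists can give full-height curves. Not every lab finds this, and for our sensor it is only a suspicion. So run aripiprazole, a known weak agonist. If it also draws level with dopamine, retest the twelve by Gαi1 activation or arrestin recruitment, at the same time point, and rank them there. To assess bias, fit the operational model and compare log(τ/KA) between pathways, after subtracting dopamine's value in each.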